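Milk agar is meant to identify bacteria that contribute to digesting a shared protein supply. Its clear halos mainly report one enzyme, however, and Pseudomonas needs a second for growth. Mutants that depend on neighbours for the second are miscounted as cooperators.

Staining for activated MPK-1 kinase can similarly overrate signalling in worms. One mutant shows extra staining at the bend of the gonad, but activation there is insufficient to shrink the egg cells. Both indicators establish less than the outcome demands.

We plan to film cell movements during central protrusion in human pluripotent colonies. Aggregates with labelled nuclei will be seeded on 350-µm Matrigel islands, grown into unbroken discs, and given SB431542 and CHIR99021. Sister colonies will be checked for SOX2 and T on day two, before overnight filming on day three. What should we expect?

An early checkpoint is being used to forecast a more demanding event, and it can be passed even when that event will fail. The sister stain, like the halo or kinase signal, will probably encourage us, showing SOX2 centrally and T peripherally. Yet the film is likely to contain few protrusions.

Islands induced when full mostly form domes despite correct fate patterning, perhaps because crowding alters their mechanics. To capture protrusion, add 10 µM SB431542 and 3 µM CHIR99021 while islands are at least roughly half covered and gaps remain. Change the medium daily, and confirm shape from the side during day three.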